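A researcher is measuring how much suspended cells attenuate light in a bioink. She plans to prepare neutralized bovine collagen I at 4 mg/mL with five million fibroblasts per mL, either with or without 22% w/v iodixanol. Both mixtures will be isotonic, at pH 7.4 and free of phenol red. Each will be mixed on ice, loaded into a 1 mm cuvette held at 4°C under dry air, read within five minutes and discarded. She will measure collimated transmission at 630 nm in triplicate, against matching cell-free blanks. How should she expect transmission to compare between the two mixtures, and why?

Begin with what removes light from the beam. Fibroblasts absorb very little at 630 nm, so attenuation comes mainly from scattering caused by the refractive index difference between cells and their surroundings. Cytoplasm lies near 1.36 to 1.38, while dilute collagen in saline is about 1.335. Adding 22% iodixanol raises the liquid to approximately 1.37, removing most of that difference.

Next, check whether the effect is measurable. Taking a cell diameter of 15 µm, five million cells per mL over 1 mm present a summed projected area about 0.9 times the illuminated area. Unmatched cells of this size have an extinction efficiency of roughly two to three, giving ideal collimated transmission of around 10 to 20%. Reducing the mismatch to 0.01 or less lowers that efficiency to about one or below, corresponding to 40% transmission or more. These are estimates, and a detector that accepts some forward scatter will read higher, but the ordering should hold.

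Then consider whether the additive could create scattering elsewhere. Neutralized collagen becomes turbid as fibrils assemble, and iodixanol might change that process. Here, however, bovine collagen is mixed on ice and read within five minutes at 4°C, leaving little opportunity for assembly, and each blank accounts for its own background. Dry air prevents the cold windows from fogging. Osmotic shrinkage could raise the cellular index and spoil the match, but both mixtures are isotonic, and iodixanol barely enters cells during such a brief, cold exposure. Buoyancy also differs, since cells sink in the ordinary mixture and tend to float in the denser one, but viscous collagen allows negligible travel in five minutes.

She should therefore expect clearly higher transmission relative to the blank with iodixanol, plausibly by severalfold, because index matching suppresses scattering by the cells. It will remain below the cell-free value, since membranes, lipid droplets and other organelles cannot all be matched by one liquid. The direction is very secure, the magnitude less so, and the measurement can proceed as designed.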